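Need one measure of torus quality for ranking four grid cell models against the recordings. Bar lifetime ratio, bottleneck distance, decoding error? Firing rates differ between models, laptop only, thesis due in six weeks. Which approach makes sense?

I'd use a bar lifetime ratio, dividing the second-longest H1 lifetime by the third-longest. It is scale-free, runs quickly on a laptop, and tests whether two loops stand above the noise. Bottleneck distance needs scale normalisation, while decoding error mostly measures position information.

First match cell count, duration and mean firing rate, thinning spikes where necessary, or you'll mostly be ranking rates. Use one pipeline throughout, such as six principal components and 1,200 density-filtered points. Run it on both the 15,000 most active movement bins and 15,000 random ones, and report both rankings. Active bins favour recordings and random bins favour plain Poisson models, even at matched rates. Shared oscillations probably explain this, so add a control with shared 4 and 8 Hz rate modulation.

Run about 20 subsamples or seeds per dataset, plus time-shifted shuffles. Rank models by closeness to the recordings' ratio, since a cleaner torus isn't necessarily more realistic, and treat heavily overlapping results as ties. Check H2 once per dataset and selection with fewer points, because two loops alone don't establish a torus.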